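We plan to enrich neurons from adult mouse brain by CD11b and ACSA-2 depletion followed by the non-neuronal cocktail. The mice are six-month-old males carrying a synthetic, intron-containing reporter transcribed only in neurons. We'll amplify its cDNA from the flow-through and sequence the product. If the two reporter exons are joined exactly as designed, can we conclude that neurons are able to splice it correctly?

You're keeping whatever goes unlabelled, and a fraction gathered that way can contain unintended cells. With this cocktail, laboratories report anything from high purity to considerable endothelial or oligodendrocyte carryover. Anyone comparing expression levels should check markers for those cells, because their RNA dilutes neuronal transcripts and can be mistaken for them.

To mislead you, however, they would have to either make your transcript or distort a quantity that you rely on. Only neurons transcribe this reporter, and you're reading a junction's sequence, with no claim about abundance. Other cells may well be present, but they can't supply that junction.

So yes, that result would show that neurons can splice the reporter as designed. Run the usual depletion and sequence the product as planned.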